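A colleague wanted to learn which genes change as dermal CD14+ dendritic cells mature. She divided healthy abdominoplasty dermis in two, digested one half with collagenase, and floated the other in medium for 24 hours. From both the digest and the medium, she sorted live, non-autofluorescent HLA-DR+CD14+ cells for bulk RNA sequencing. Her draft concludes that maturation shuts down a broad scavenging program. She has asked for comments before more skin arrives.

The conclusion needs a new sort, with CD14+CD1c+ cells taken from both preparations. Even without autofluorescent cells, her digest contains two CD14+ populations. The CD1c+ dendritic cells can crawl out, while the CD1c− macrophages have little CCR7 and stay behind. She has compared a mixture with one of its components, so the scavenging program may belong to cells that never left. Likewise, if macrophages supply a fraction f of the digest's RNA, an unchanged dendritic-specific gene seems to rise about 1/(1−f)-fold, doubling when f is one half.

She should repeat the work as follows.

1. Digest with a type IV collagenase tested for sparing the markers, and pilot the yield, because the target cells are scarce.
2. Gate live, single CD45+HLA-DR+CD3−CD19− cells, then remove autofluorescent macrophages and XCR1+ cDC1.
3. Plot CD14 against CD1c, using fluorescence-minus-one controls for each preparation. Include dim positives, since CD1c slips in culture.
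4. Sort double-positive cells from both preparations, leaving out CD14−CD1c+ cDC2. Save the digest's CD14+CD1c− cells as a macrophage reference.
5. Check that fresh targets are CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Do not gate on lectins, as several are lower on emigrants.
6. Confirm maturation with CD80 and CD86 without gating on them. Surface CD83 may remain negative.
7. Suspect contamination if the genes that fall match the macrophage reference.

Findings differ between laboratories, and the evidence for retention and CD1c stability is thin. She should digest the leftover dermis to confirm that CD14+CD1c− cells remain there while being scarce in the medium. She should also culture each fresh subset for 24 hours to check that negative cells do not gain CD1c.

Her revised draft should acknowledge that digestion can induce maturation transcripts, that culture has effects besides maturation, and that inflamed skin may differ.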